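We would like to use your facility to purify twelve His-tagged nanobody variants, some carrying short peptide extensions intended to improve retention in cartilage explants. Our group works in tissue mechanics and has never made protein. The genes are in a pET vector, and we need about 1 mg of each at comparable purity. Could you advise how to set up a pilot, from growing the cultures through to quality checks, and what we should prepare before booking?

I would pilot three constructs: the unmodified nanobody, a typical extension and your most positively charged one. Allow about two weeks. One milligram is usually achievable from 0.5 to 1 L, although extended variants often yield less.

Before booking, send us the plasmid maps and sequences, and prepare sequence-verified DNA. Tell us your assay buffer, working concentration, labelling plans and whether the explants are living, since that makes endotoxin important.

Nanobodies contain a disulfide, so constructs with a pelB leader go into BL21(DE3) for periplasmic expression, and those without go into SHuffle T7. Grow 500 mL of each in TB with antibiotic to OD600 0.6 to 0.8, then induce with 0.2 mM IPTG overnight at 20 °C.

Extract by osmotic shock for periplasmic constructs, or otherwise by sonication. Purify on nickel in 50 mM Tris pH 8 and 500 mM NaCl, washing with 20 mM imidazole and eluting with 300 mM, then use size exclusion into PBS. Save every fraction. Cationic extensions can bind nucleic acid, so add a 1 M NaCl wash for all variants, with cation exchange as the fallback. They may also mask the His tag. If a soluble variant runs through the nickel, test whether capture improves after mixing some unspun lysate with 0.2% sarkosyl, a mild detergent, for 15 to 18 hours at room temperature. Include 0.2% in the elution too, and dialyse it out before any assays.

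Aim for 95% purity by SDS-PAGE, one size exclusion peak and A260/A280 near 0.6, and confirm antigen binding. Include intact mass spectrometry, because a clipped extension can look normal on a gel yet change retention. Then process the rest in batches, each including the unmodified control.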